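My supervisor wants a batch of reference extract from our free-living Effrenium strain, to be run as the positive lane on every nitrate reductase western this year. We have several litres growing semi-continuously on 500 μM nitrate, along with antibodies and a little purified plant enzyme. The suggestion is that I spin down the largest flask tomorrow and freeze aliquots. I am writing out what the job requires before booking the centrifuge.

A reference extract must contain plenty of the target, and tomorrow's flask may not. Symbiodiniaceae accustomed to abundant nitrate often give faint or missing bands despite growing on it. Strong accumulation follows starvation and resupply, so I need to arrange both. The conditions I know come from just two strains in other genera, which calls for a small pilot.

1. I will set aside a replete sample and transfer at least three exponentially growing cultures to nitrogen-free medium for four days.

2. After sampling the depleted cells, I will divide each culture three ways, into 500 μM nitrate, 500 μM ammonium and nitrogen-free medium. No ammonium can go into the nitrate flasks, since an equal mixture could cost me roughly two thirds of the signal.

3. I will provide about 150 μmol photons per square metre per second, because induction is weaker in darkness.

4. I will collect cells at three and six hours and extract without delay. They must not wait in nitrate-free wash medium, where the protein can be lost within hours.

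5. I will blot the extracts beside purified plant enzyme, subtract background, and divide the band near 110 kDa by cytochrome f near 32 kDa. Measuring transcripts would be no shortcut, as they often fail to follow the protein.

6. If the plant standard is blank, I will fix the blot. If it works but induced cells show nothing, I will examine induction, extraction and antibody recognition. If both work and loading is sound, an empty replete lane probably just means low abundance.

7. I will adjust the starvation and harvest times until a low baseline gives way to a reproducible rise, then verify the band by peptide competition or mass spectrometry.

Only then will I scale up and freeze aliquots. They will serve as a control for detecting the protein, while questions about assimilation will still need activity or isotope assays.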